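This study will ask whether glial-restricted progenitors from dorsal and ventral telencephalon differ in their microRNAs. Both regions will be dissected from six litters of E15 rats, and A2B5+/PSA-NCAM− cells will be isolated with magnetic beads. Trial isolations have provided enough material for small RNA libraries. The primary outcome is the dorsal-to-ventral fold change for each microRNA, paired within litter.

The main threat to this contrast is unequal neuron content. Postmitotic neurons make up around three quarters or more of the dorsal isolate, and the ventral share may differ. Repeating the selection cannot help, because these neurons match both sorting criteria. Libraries will therefore be prepared as follows.

1. We will measure the βIII-tubulin+ fraction separately for each region, since prior estimates are sparse.
2. Both isolates will be grown on fibronectin/laminin at 37°C, using serum-free DMEM/F12, N2-type supplements and 10 ng/mL bFGF. Neurons adhere and survive poorly in these conditions.
3. Cultures will receive two passages across seven days, and nonadherent cells will be discarded.
4. Harvest will require a sister well with no βIII-tubulin staining in 300 cells. If an extra passage is needed, all cultures will receive it, so that handling stays matched.
5. Counts will be modeled with terms for litter and region.

Conclusions will apply to expanded cells. A claim about regional differences in vivo would need separate confirmation in uncultured material.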